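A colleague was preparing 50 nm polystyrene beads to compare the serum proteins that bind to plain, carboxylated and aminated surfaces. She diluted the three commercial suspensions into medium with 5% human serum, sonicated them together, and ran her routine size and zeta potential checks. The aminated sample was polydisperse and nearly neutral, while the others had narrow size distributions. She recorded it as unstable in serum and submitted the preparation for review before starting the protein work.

Giving every sample the same sonication is customary and looks fair, but it can create the very aggregates being reported. Aminated polystyrene can clump under settings that work well for plain and carboxylated beads in serum-containing medium. The lost charge does not prove that clumping was inevitable, since vortexed beads can be nearly neutral and still mostly single at first. Her conclusion needs an unsonicated control.

She should repeat the preparation in this order.

1. Measure all three stocks in water by dynamic light scattering. If the polydispersity index (PDI) is below about 0.08, sonication has little to improve.
2. Dilute each into the serum medium and halve it. Only vortex one half, and sonicate the other. Read both at once, with a blank of the same medium. This is the deciding step.
3. Leave out sonication wherever it alone produces broadening or larger peaks. Where both halves are poor, investigate the medium, bead concentration and stock.
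4. Select the gentlest treatment that reliably yields one main peak near the bead diameter and a PDI no higher than roughly 0.2, starting with vortexing for the aminated beads. Treatments may differ between surfaces as long as the dispersions match.
5. Check by electron microscopy that single beads predominate, with only occasional pairs or triplets. Scattering from small particles rises roughly with the sixth power of diameter, so a few clusters can look like many.
6. Measure again at the end of the protein-binding incubation. Even vortexed aminated beads can become markedly polydisperse over a day at 37°C, so she should prepare them just before use and allow for drift in long incubations.

The evidence for this behaviour covers a narrow set of conditions, and the mechanism is unknown. Her own split samples will show whether it holds in human serum. A dry powder or an already aggregated stock might still require sonication.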